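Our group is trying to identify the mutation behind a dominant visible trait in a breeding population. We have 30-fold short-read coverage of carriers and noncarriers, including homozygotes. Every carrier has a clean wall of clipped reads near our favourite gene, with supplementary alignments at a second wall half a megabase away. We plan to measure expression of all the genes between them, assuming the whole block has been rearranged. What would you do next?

I would verify the block before paying for expression assays. A much smaller piece of DNA, present in carriers but absent from your reference, could build both walls. The aligner puts its reads on any sufficiently similar repeat and trims the rest, creating a crisp, carrier-specific edge in a normal region.

Scan the full associated interval for further walls, and check whether their reads share a repeat or have tails matching nothing. Then read through every site individually. Take homozygous carriers and noncarriers, run long-range PCR from reliably aligned flanks with ample extension time, and sequence the amplicons on a long-read instrument. Reference sequence in a carrier homozygote means that site is probably unchanged. A failed reaction leaves it unresolved.

Assemble any new allele, polish it with your existing data, and edit it into the reference at the location its flanks support. Now align the population again and inspect every original wall. The distant one should disappear along with the local one. If either stays, recheck the assembly and look for another variant before choosing genes.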